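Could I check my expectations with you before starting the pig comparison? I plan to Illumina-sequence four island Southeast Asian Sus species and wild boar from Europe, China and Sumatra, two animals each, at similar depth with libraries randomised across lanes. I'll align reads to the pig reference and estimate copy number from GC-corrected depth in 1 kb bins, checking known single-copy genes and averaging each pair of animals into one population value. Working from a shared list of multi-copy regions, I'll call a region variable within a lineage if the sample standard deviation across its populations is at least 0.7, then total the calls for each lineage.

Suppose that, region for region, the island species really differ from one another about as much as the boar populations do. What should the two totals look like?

The first thing I'd check is whether having four populations against three tilts the count. It would if you used the range, but the sample variance is unbiased at either size. What remains is a modest difference in how often its square root crosses 0.7.

Assuming roughly normal variation, a region with a true standard deviation of 0.5 passes about 12% of the time with four populations and 14% with three. At 0.7 the figures are about 39% and 37%, and at 1.0 they are about 69% and 61%. Highly variable regions nearly always pass in both. So the larger group gains up to roughly an eighth among clearly variable regions, while the smaller group collects more chance calls among quiet ones. These effects partly cancel, and a large imbalance would require a list made up almost entirely of regions well below the threshold, which would favour the boar.

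The other concern is that the island species are further from the pig reference, so fewer of their reads may align. Much of that loss should be shared by all four, and normalising depth removes its genome-wide component. To generate a standard deviation of 0.7 in a four-copy region, mapping efficiency would have to vary among species by nearly 20%. That could happen in a few divergent families, and smaller errors matter in very high-copy arrays, but it is unlikely to dominate among such close relatives. Your similar depths and equal numbers of animals per population also keep measurement noise comparable.

You should expect roughly equal totals, plausibly within about 10 to 15% of each other, with a slight island excess if most listed regions are clearly variable. I wouldn't interpret a gap that small biologically, but something like twice as many island calls could not be explained by sampling four populations against three. The comparison can go ahead as planned.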